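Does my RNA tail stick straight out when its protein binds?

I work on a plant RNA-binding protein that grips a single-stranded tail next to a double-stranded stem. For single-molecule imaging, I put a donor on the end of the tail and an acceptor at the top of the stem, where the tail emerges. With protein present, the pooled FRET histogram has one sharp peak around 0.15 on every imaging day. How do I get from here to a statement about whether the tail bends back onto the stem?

A FRET pair senses only the separation of its own two dyes, and it does so over a short range. In E = 1/[1 + (r/R0)^6], a Förster radius R0 of 5.4 nm gives about 0.9 at a separation r of 3.7 nm but under 0.2 at 7 nm. Your tail could therefore reach some other part of the stem while the signal stays modest. Reproducing the same peak will not resolve that, but relocating the acceptor can, since a few base pairs change both its height and the side of the helix it occupies.

Start by making a matched set of RNAs. All keep the donor on the tail end, while the acceptor goes at the junction, roughly four base pairs down the stem, or roughly eight down. This comparison matters most. Use identical conditions, and do not assume that farther down is better.

For each RNA, measure both the protein-free signal and the bound baseline, since these shift with placement. Collect frames of 100 ms or shorter and examine hundreds of molecules individually. Pooling can bury brief visits.

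Next, report what fraction of traces are dynamic, and compare the FRET distributions of those traces across the set. Measure dwell times with whichever RNA gives the widest reproducible range. The acceptor reaching the highest value lies roughly nearest the tip's approach, although dye orientation and surroundings blur the distances.

Then rule out protein coming and going. Excursions should continue after free protein is washed away and should not depend on its concentration, and binding should withstand unlabeled competitor. Peaks above the value for folded bare RNA argue against simple refolding. A dye on the protein provides another check.

The supporting evidence comes from a single DNA–protein system, and RNA helices have different geometry, so treat these spacings as starting points. With your current RNA alone, say that no close approach between the labels was seen at your time resolution and that bending toward other sites remains open.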